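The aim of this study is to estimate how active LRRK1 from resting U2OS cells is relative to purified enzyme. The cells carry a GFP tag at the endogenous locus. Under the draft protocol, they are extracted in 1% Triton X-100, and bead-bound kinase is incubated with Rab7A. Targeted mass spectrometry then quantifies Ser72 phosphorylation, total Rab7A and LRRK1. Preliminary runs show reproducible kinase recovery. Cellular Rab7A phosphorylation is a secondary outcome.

The Triton extraction in the draft could bias the primary outcome downward. It leaves LRRK1 plentiful but poorly active, so normalising to LRRK1 peptides will not remove the error. We will use 0.3% CHAPS, which preserves activity better and costs less than the similarly effective 1% digitonin.

**Pilot.** Evidence for this effect is limited to a little work with overexpressed protein. We will therefore extract matched cultures in Triton and CHAPS and assay both beside recombinant LRRK1.

**Controls.** Kinase-inactive LRRK1 will define background. Overnight serum starvation followed by 160 nM PMA for 30 minutes should raise activity around sevenfold.

**Extraction.** The buffer will contain 0.3% (w/v) CHAPS, 50 mM HEPES pH 7.4, 150 mM NaCl, 270 mM sucrose, 50 mM NaF, 10 mM β-glycerophosphate and 5 mM sodium pyrophosphate, freshly supplemented with 1 mM sodium orthovanadate, 1 µg/mL microcystin-LR and EDTA-free protease inhibitors. Each 10 cm dish will receive 0.5 mL for 15 minutes on ice before clarification at 17,000 × g for 10 minutes at 4 °C.

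**Assay.** We will incubate 10 µL of nanobody beads with 1 mg of lysate for two hours in the cold. Triton-free washes will comprise two in HEPES with 500 mM NaCl, one with 150 mM NaCl and one in kinase buffer. Reactions containing 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate will run for 30 minutes at 30 °C.

**Primary outcome.** We will report (phospho-Rab7A / total Rab7A) / LRRK1 signal relative to recombinant enzyme. A deficit seen only in Triton will be attributed to sample preparation.

**Secondary outcome.** Cellular phosphorylation will be measured in separate Triton lysates, because CHAPS roughly halves Rab7A extraction. Raw intensities will never be pooled across detergents.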